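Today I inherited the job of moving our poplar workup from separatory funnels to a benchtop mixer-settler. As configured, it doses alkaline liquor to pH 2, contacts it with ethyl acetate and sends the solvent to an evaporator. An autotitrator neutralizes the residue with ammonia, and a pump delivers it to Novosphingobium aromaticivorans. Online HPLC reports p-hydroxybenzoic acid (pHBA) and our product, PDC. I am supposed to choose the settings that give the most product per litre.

The HPLC will tell me how much substrate I collect, but I also need the titrator's log. At pH 2, other acids can enter the solvent in a mixer-settler just as in a funnel. Each consumes ammonia, so I could be pumping around four ammonium ions per pHBA. That feed could cost me over half the yield, whatever extra aromatics it holds. My main changes must be the extraction pH and a water stage.

1. I will set the liquor to pH 5.5 and make two passes with roughly equal volumes of ethyl acetate. Stronger acids should mostly stay behind. This is above pHBA's pKa, and recovery may depend on first heating the slurry at pH 2 and 121 °C for an hour, so I will assay the spent liquor.
2. I will back-extract with plain water, starting from twenty 200 mL portions per 1.6 L of solvent and topping up to keep at least 500 mL of ethyl acetate. The color should remain in the solvent. Assays will tell me when to stop.
3. I will evaporate the pooled water to about 75 mM pHBA and neutralize with ammonium hydroxide, since sodium inhibits more.
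4. I will divide moles of ammonia delivered by moles of pHBA to get R. If it is well above 1, I will repurify or dilute.
5. I will prepare medium with 45 mM pHBA and 50 mM glucose. Final ammonium is R × pHBA plus the net input from pH control, provisionally 0.6 per pHBA until I measure it. An R of 1.2 would give 81 mM, under the roughly 100 mM where conversion starts to slip.
6. I will program doses that keep reactor pHBA below 20 mM.
7. I will look for about one PDC per pHBA, treating accumulating protocatechuate or pHBA as stress.

This approach has little replication, and unidentified organics may share the blame with ammonium. I will check a small batch first, and I will not promise success above about 50 mM.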